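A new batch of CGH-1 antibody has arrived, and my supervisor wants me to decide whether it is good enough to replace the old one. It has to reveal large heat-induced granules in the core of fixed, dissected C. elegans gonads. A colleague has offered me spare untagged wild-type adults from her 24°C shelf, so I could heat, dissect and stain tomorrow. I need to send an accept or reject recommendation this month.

Those spare worms could make me reject a good antibody. Animals grown at 24°C seldom build large core granules under heat, and that applies to untagged worms as well as GFP strains. I would see stained granules in oocytes, conclude that the heat had worked, and blame the empty cores on poor sensitivity or penetration. Even hsp-16.2 induction would look normal.

My test material must be fed at 20°C from hatching onward. I will take adults 18–20 hours past mid-L4, heat them on sealed, seeded plates in 31°C water for three hours, then dissect and fix without delay. Unheated siblings will supply the negative control, and I will split both groups between the old and new antibody.

I will accept the batch if it matches the old one, showing large granules in the great majority of heated cores and very few unheated ones. Perinuclear P granules will not count. Support for the temperature effect is still narrow, so I can stain her worms alongside to check it, while keeping them out of the decision.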